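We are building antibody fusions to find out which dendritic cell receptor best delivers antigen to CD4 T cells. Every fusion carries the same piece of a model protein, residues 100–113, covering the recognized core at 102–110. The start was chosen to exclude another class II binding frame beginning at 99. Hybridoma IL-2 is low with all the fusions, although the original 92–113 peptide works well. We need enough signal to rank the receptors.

**Possible cause:** The insert retains only two residues before the core. Those provide the conserved backbone contacts, but native residues three and four positions upstream can add severalfold to potency. A carrier does not necessarily make up for them, and a glycine linker substitutes only partly.

**Check:** Make free peptides starting at 98, 99 and 100, plus one starting at 98 with glycines at 98 and 99. End all at 113 with matching terminal chemistry. Titrate them against the original in repeated runs, fitting response = baseline + (maximum − baseline) × dose / (EC50 + dose). Compare both maximum and EC50. The glycine version distinguishes a need for length from a need for side chains.

**Remedy:** Rebuild with native 98–113 unless a shorter version matches the original on both measures, and then rank the receptors. Accept the return of residue 99, because excluding a rival frame can sacrifice more activity than it recovers. Suspect competition if disrupting that frame improves stimulation. Leave the core anchors alone, since changing them risks recognition.

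**Limits:** This flank length has been examined in few epitopes. If 100–113 performs fully as free peptide, investigate fusion uptake and processing.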